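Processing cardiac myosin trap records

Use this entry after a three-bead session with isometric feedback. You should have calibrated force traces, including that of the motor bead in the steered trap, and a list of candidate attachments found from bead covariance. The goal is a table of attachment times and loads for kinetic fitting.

1. Measure motor-bead baseline and noise during long unbound stretches nearby, so you can recognize unloading.
2. Review every gap, because covariance can briefly hit unbound values while myosin remains attached.
3. Bridge gaps shorter than two covariance windows only where force never reaches baseline. Brevity alone also fits real rebinding.
4. Now reject events under two windows and measure the rest. Doing this earlier leaves lifetimes shortened and forces underestimated.
5. Inspect events near zero load, where force reveals little, and try other gap limits, since this one is provisional.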